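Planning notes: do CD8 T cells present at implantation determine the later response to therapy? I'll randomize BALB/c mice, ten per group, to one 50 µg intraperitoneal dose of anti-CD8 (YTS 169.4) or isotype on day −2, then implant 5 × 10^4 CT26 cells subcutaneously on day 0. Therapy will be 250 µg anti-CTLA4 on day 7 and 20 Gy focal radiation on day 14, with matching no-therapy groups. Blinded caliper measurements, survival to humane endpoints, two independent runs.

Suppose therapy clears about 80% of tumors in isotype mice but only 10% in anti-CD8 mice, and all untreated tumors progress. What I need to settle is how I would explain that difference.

Attributing the difference to implantation requires the two groups to differ in CD8 T cells around day 0 but be equivalent again by therapy. A single small dose does not ensure that. Although 50 µg is modest, YTS 169.4 is an efficient depleting antibody, and its effect outlasts its presence because the lost cells must be replaced by thymic output and proliferation of survivors. That generally takes weeks. Anti-CTLA4 arrives only nine days after depletion and radiation sixteen days after, so a substantial deficit is likely at both times. Since CT26 cures depend heavily on CD8 cells, this alone could explain a fall from 80% to 10%.

The controls do not cancel this difference. Isotype matches the injection and antibody load, but not the lasting lymphocyte deficit. The no-therapy tumors progress with or without CD8 cells, so they cannot show whether the capacity to respond has recovered.

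Depleted mice may also have larger tumors by day 14, making the same radiation dose less curative. This is probably a smaller contribution, and the caliper records will allow comparison at similar sizes.

The supported explanation is that cure requires CD8 T cells at some point, with the depleted mice probably still short of them during treatment. The result would not establish that their presence at implantation is what matters. Resolving timing requires counts in satellite mice on days 7 and 14, using a noncompeting stain or CD3-positive, CD4-negative gating to avoid epitope masking. The CD8 pool should then be restored with naive cells before therapy, once residual antibody has cleared, which may require a later schedule with size-matched tumors. Continued failure despite verified restoration, with rescue by cells from tumor-primed donors, would support a requirement for early priming.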